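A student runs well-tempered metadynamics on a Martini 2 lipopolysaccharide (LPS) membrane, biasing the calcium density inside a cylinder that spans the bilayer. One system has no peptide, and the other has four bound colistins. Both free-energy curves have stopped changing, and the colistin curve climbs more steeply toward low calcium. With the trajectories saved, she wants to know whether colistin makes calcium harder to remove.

**What else could steepen the curve?**

In Martini 2, removing calcium can freeze nearby sugars, ions and water. Colistin triggers this at milder depletion, possibly reversing its apparent effect, even when curves look converged.

**How can she detect this?**

She should take equally long trajectory stretches at each calcium density, map time-averaged calcium, core and headgroup water densities, and calculate phosphate root mean square fluctuations. Sharp spots, especially in water, with fluctuations below the unbiased, peptide-free level indicate freezing.

**What can she compare?**

She can compare densities where both systems stay mobile, although this precaution is not a validated correction.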